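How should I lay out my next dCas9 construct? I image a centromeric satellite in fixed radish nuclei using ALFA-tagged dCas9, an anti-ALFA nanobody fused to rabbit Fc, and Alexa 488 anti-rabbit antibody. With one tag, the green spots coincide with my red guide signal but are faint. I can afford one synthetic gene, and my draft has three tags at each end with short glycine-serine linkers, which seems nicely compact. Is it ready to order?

Order six ALFA tags at each end instead. With your two antibody layers, brightness rises almost proportionally from three to twelve tags in total, so your draft would give up about half the available signal. Keep the short linkers if you like, but they add nothing measurable and cannot replace copies. Don't jump to twelve per end, which labels more weakly with more background. The evidence comes from one abundant plant repeat, so check the gain by comparing background-subtracted green-to-red ratios for your old and new proteins at matched concentrations.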